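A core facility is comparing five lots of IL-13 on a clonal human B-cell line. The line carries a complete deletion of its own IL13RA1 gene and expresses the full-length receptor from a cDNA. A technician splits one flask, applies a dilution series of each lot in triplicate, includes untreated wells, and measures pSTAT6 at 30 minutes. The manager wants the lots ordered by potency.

**1. When can early pSTAT6 give the wrong order of IL-13 responses?**

It can mislead when B cells from different human donors are compared for function. Donors vary in a truncated IL-13Rα1 isoform that permits phosphorylation but dampens later gene induction. Such comparisons call for a downstream readout, such as CD23 at 24 hours relative to an untreated culture of the same age.

**2. Could that mechanism distort this comparison?**

It could not. The native gene that would supply the truncated transcript is gone, and the cDNA encodes only the full-length protein. Every lot also meets cells from the same flask, so receptor composition is constant across the plate. An overnight CD23 assay is unnecessary for this decision.

**3. How should the technician order the lots?**

She should use the pSTAT6 data in hand. She subtracts the untreated median fluorescence, fits a four-parameter logistic curve against log concentration for each lot, and checks that slopes and plateaus are comparable. The lowest EC50 marks the most potent lot, and differences within replicate uncertainty are reported as unresolved.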